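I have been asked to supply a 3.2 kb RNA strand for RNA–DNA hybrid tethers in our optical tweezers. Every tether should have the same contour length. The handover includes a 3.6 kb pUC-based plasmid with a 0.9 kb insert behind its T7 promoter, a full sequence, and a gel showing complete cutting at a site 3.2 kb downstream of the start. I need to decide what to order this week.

A run-off transcript has one length only if the polymerase reaches the end, and a pUC-type origin along the way can stop about half of T7 polymerases. That clean digest therefore settles little.

Following the map downstream, I reach the origin's near edge at 1.3 kb. That is my usable length, even with no terminator annotated. My shortfall is 3.2 − 1.3 = 1.9 kb. Amplifying the same stretch would only copy the stop.

I will clone another 2.2 kb into the insert, moving the origin to 3.5 kb, and end the template at 3.2 kb with a reverse primer. The complementary DNA strand must match this new sequence, so its primers can wait until the design is fixed. I also need to confirm that only one T7 promoter is present.

Before assembling tethers, I will run a small, DNase-treated reaction on a denaturing gel, since the added DNA could have its own stops. The exact stop within the origin is not established, so I am excluding the whole origin.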